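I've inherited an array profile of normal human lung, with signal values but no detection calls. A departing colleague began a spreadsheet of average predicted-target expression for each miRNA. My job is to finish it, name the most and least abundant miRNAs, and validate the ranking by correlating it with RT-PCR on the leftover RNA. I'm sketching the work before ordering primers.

There is only one profile, so "high targets" just means higher than other genes. That won't give me the least abundant miRNAs. I should expect similar abundance behind raised and unshifted sets, with only lowered sets pointing to plentiful miRNAs. Even a convincing RT-PCR correlation could come wholly from that lowered end.

I'll rebuild the sheet from genes above the median signal, using TargetScan conserved families with over 50 expressed targets. Their background will be every expressed predicted target. Each family gets one-sided Wilcoxon and Welch tests for reduced log signal, plus its count below the background median divided by its count above. I'll take p < 0.1 for each test and a comparable number of leading ratios, then treat families on two lists as tentative hits.

The primer order must cover all three groups, so I can test lowered against unshifted and raised against unshifted. I'll also tabulate 3′UTR length and GC content. Raised sets tend to be longer and GC-poorer, which might explain them without any relief from repression, though it wouldn't prove the cause.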